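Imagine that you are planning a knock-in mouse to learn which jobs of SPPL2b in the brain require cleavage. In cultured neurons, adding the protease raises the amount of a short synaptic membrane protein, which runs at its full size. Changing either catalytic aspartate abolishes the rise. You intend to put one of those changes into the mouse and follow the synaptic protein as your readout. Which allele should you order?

Notice that the protein accumulates uncut. The aspartates might be helping to bind and shield it, so either allele could remove two functions. Before ordering, test a normally expressed and localized PAL-motif mutant that keeps both aspartates but cannot cleave a known substrate. Compare abundance and co-immunoprecipitation across all constructs, correcting for target recovery. If that mutant preserves binding and accumulation, your readout does not require cleavage, and you have a cleaner candidate allele. We know this behavior from only one pair of proteins, so check yours in culture first.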